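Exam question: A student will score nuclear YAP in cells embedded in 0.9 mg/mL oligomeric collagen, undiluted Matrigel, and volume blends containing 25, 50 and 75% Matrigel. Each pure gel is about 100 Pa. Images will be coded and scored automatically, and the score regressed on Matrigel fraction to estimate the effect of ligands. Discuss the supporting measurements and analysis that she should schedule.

Model answer: Observer bias is dealt with by coded, automatic scoring. The regression, though, assumes that trading one network for another leaves mechanics constant. Since a network's modulus varies more than proportionally with concentration, the outgoing one can weaken before the incoming one contributes much.

Here collagen is outgoing and Matrigel incoming. YAP responds to mechanics, so softening could be misassigned to ligands.

She should anticipate a G′ plateau to about 25% Matrigel, followed by values beneath both pure gels at 50–75%, probably because diluted, poorly connected fibrils get too little reinforcement. She therefore needs at least fifteen rheometer runs, three per composition from one lot. At 30 minutes each at 37 °C, setting alone takes seven and a half hours. She should then plot YAP beside measured G′, and treat softened blends as confounded instead of fitting one ligand effect through all five conditions.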